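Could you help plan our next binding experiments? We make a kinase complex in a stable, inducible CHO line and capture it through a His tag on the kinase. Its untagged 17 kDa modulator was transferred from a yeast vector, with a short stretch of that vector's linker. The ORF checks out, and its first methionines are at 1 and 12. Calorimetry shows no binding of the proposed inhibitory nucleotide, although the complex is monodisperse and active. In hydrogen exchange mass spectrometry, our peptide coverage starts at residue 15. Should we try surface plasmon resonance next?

Hold off on changing instruments, because any of them would be measuring the same protein. The yeast linker may have shifted initiation to Met12. A modulator missing its beginning can dominate the preparation and bind the kinase normally while failing to respond to nucleotide. Capture through the kinase would not exclude it. Missing peptides are common, so your coverage proves nothing either way.

Here is the order I would work in.

1. Work out the size to look for. Starting at Met12 drops eleven residues, and at 0.11 kDa each that is about 1.2 kDa. Check for any further early methionines too.
2. Rebuild the insert without the linker. Your forward primer should carry just a clamp, the restriction site, a Kozak element and the first codons. Do this regardless of how the present gel looks.
3. Retain the natural second amino acid and leave that end untagged, since either alteration could itself disturb regulation.
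4. In parallel, clone a modulator that starts at Met12. Sequence each plasmid from its promoter through the downstream junction. Transient expression will do for the first comparison.
5. Purify both complexes and load them next to your calorimetry sample on a Tris-tricine gel able to resolve 1–2 kDa. This is the key test. The full-length modulator should be one band above the Met12 version. If your old sample matches the control or splits in two, suspect truncation, whichever band is stronger. Use intact mass measurement or N-terminal sequencing if it is unclear.
6. Determine specific activities and nucleotide dose responses for free kinase, the rebuilt complex and the Met12 complex. If the rebuilt one resembles both controls, examine its construct and terminus before ruling out regulation.

The linker may prove innocent, as many are. Support for this effect is limited and its mechanism is unconfirmed. Once you have demonstrably intact material, repeat the calorimetry, and a negative result will then carry weight.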